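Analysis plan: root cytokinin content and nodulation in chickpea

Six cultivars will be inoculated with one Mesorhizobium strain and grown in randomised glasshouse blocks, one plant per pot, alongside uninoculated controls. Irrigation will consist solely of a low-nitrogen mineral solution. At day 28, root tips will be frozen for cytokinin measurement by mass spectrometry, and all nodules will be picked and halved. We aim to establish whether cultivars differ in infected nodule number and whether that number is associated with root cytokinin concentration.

Infection is conventionally scored from a pink interior, which can overcount when chickpea has been dosed with cytokinin. After three to four weeks on roughly 5 to 10 micromolar benzylaminopurine, pseudonodules lacking rhizobia can also be pink, and stained sections are then needed to find infected cells. In this design, cytokinin is only measured in harvested tissue, and none is supplied to the plants. Conventional colour scoring will therefore be used.

Each halved nodule will be recorded as pink, white, green or decayed by a scorer unaware of the cultivar. The primary outcome will be pink nodules per plant, with total nodules reported alongside. Uninoculated roots will be inspected for nodules as a check on contamination.

Counts will be analysed by negative binomial regression with cultivar and block as predictors. A second model will add root cytokinin concentration. We will report count ratios with 95% confidence intervals, interpret any cytokinin relationship as an association, and make no claim about nitrogen fixation rates from these counts.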